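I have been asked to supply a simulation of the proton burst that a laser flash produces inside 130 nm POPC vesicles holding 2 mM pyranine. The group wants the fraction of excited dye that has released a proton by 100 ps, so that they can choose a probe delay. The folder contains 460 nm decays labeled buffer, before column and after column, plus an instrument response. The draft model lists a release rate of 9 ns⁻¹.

My answer depends mostly on that rate, and 9 ns⁻¹ belongs to bulk water. Inside these vesicles I should expect something nearer 5 ns⁻¹. Neglecting recombination and excited-state decay, the released fraction is f = 1 − exp(−kt). At 100 ps, those rates give about 0.6 and 0.4, so the draft could overstate the burst by half.

Arguing that little of the volume touches the wall won't rescue it. That assumes evenly spread dye, whereas tens of millimolar inner-leaflet lipid could hold a good share of it.

I'll take k from the after-column trace, once I know it was recorded soon after filtration. The before-column trace mainly describes external dye. I'll reconvolve the early decay from a starting guess of 5 ns⁻¹, allowing 2–12 ns⁻¹, and keep the recombination tail separate. If it matches the buffer trace, I'll ask for a leakage check and fresh filtration.

Support for my starting guess is sparse, so our own effective rate goes into the model. I won't reuse it for a membrane-surface step, which would need measurements with a tethered probe.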